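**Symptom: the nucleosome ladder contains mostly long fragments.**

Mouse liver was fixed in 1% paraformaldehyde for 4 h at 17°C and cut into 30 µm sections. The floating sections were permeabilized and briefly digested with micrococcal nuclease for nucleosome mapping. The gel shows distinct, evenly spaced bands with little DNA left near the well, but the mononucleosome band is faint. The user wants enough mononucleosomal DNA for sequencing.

Treat this as ordinary underdigestion. Sections thicker than about 10 µm are a problem when fixed tissue is digested with MboI, as in Hi-C. This assay uses only micrococcal nuclease, which works well in 30 µm liver, so keep the sections as they are. The distinct bands also argue against overfixation.

Confirm that the buffer contains calcium, then titrate enzyme amount or incubation time on spare sections. Stop with EGTA, reverse the crosslinks and run the purified DNA on a gel. Choose the mildest condition that gives mostly mononucleosomes.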